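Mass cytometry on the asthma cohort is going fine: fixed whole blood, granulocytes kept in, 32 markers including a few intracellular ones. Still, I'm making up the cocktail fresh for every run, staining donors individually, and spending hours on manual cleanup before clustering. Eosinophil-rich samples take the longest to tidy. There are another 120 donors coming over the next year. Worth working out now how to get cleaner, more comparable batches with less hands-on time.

I'll try heparin first, since much of that cleanup is probably metal-tagged antibodies binding cationic eosinophil granule proteins in fixed cells. The usual block is 100 U/mL for 20 minutes before staining, kept in during the surface and intracellular steps. Splitting one eosinophil-rich sample with and without it should show whether spurious signals such as CD3 disappear while real markers hold.

Next, I'll barcode with the 20-plex palladium kit and stain each pool in one tube, retitrating for the total cell number. Eighteen donors plus a reference makes seven batches, with cases and controls balanced across them. The reference should be one large draw, fixed and frozen like the cohort, with spare aliquots. Barcoding involves mild permeabilisation, so heparin goes in beforehand, and any sensitive epitopes get stained first.

Surface and intracellular cocktails can be made once, separately, and stored as single-use aliquots at −80°C, with 20% extra. I'll compare a thawed aliquot with fresh before committing.

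Cleanup can then be scripted: bead normalisation, debarcoding, Gaussian and DNA gates, and CytoNorm if the reference drifts. I'll check that the gates aren't discarding eosinophils.

Before switching, I'll run a few existing donors both ways, because earlier eosinophil intracellular signals may not be comparable.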